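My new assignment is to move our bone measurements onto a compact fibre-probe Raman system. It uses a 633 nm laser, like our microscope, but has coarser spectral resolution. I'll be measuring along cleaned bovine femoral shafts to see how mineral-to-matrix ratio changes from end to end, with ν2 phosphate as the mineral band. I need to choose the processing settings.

Changing the optics doesn't change the tissue. Bovine cortex has a matrix shoulder around 393 cm⁻¹, and it will still contribute even if this spectrometer blurs it into ν2. A full-width integral would make the shaft look more mineralised than it is. Pinning the baseline anywhere from 380 to 410 cm⁻¹ could cost me true phosphate, so I'll forbid anchors there.

I'll try the recommended decomposition on an average first, covering 375–500 cm⁻¹ with four Gaussians for phosphate and another near 392 cm⁻¹, whose area I drop. That model comes from well-resolved, averaged spectra, so I must see whether repeat probe readings give steady areas.

My fallback is a plain 410–460 cm⁻¹ integral. Roughly 15% of that is still organic in this tissue, which I'll mention without using it as a correction. The fit may pick up the same buried signal.

If the fitted areas hold steady, I'll fit every position. If they don't, every position gets the narrow window.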